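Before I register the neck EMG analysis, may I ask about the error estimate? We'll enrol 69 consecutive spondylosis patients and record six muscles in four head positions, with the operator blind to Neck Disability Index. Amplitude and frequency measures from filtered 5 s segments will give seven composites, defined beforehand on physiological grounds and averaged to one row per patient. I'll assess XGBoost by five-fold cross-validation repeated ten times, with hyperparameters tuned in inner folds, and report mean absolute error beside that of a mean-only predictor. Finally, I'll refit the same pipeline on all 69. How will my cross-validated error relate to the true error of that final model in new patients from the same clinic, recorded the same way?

Optimism would arise if any step carried information from test patients into training. Filtering and segmenting act within recordings, averaging to one row prevents a patient from straddling folds, and tuning stays in the inner loop. Electrode and skin effects add noise, but that noise will recur in new patients and is already counted.

Predefined composites might discard useful signal. Any such loss affects the cross-validated and final models alike, so it could limit accuracy without biasing its estimate.

Splitting does have a side effect: each outer model learns from about 55 patients, against 69 for the final model. Unless the learning curve is unusually steep, this raises the error by roughly a few percent.

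The cross-validated error should therefore be a nearly unbiased, slightly pessimistic estimate of the final model's true error in that clinic, and the plan can be registered as written. In this particular sample it may fall on either side, with a standard error of roughly 10% of the mean absolute error. The ten repeats reduce only partition noise, so their spread should not be reported as a confidence interval.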